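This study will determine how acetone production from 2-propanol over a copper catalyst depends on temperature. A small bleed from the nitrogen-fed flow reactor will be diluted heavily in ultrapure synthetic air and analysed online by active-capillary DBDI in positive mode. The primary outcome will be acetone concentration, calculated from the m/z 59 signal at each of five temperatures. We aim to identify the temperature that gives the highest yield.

The fraction of acetone detected intact depends on water in the source, and in very dry air most appears as fragments. Any water made by the reactor might therefore alter the apparent yield. Carrier will be bubbled through pure water downstream of the catalyst, at 850 sccm in approximately 1100 sccm total, with at least 8 minutes of equilibration. Since the humidity at which fragmentation starts is undetermined, an acetone standard will verify that MH⁺ predominates. Temperatures will be ranked only from runs whose inlet humidity matches that of the calibration.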